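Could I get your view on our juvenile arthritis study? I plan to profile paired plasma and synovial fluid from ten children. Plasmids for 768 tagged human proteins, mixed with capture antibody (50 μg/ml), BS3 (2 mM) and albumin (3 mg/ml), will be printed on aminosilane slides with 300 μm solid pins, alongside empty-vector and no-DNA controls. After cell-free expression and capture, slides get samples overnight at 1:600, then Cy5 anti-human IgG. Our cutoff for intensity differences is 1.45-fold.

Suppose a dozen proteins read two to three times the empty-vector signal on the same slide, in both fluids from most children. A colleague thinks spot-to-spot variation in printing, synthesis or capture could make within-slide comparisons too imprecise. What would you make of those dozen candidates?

The colleague's concern depends on how spot variation compares with a two- to threefold signal. Pin delivery, synthesis and capture all vary, but spots on one slide share the printing mixture, lysate, sample and detection reagent. A common amount of capture antibody also tends to limit differences in displayed protein. At a rough variation of 10–30% per spot, an occasional doubling among 768 proteins is possible. Random error would not, however, select the same dozen in both fluids from most children. A recurring printing fault could, but it would have to double the background consistently, and would probably show as clustering by pin or print order.

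A separate question is what binds at those spots. An immunoglobulin-related or Fc-binding protein could attract the secondary antibody or IgG generally, producing signal in nearly everyone. This might explain individual candidates, but nothing given suggests that it explains the whole set. Checking their identities and probing an expressed slide with secondary antibody alone would identify the obvious cases.

The dozen are best read as reproducible, protein-dependent signals and reasonable autoantibody candidates, since ordinary spot variation is too small and inconsistent to explain them. Their presence in both fluids is expected because plasma IgG enters the joint. They merit confirmation by an independent assay such as ELISA, including plasma from age-matched children without arthritis before any is called disease-associated.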